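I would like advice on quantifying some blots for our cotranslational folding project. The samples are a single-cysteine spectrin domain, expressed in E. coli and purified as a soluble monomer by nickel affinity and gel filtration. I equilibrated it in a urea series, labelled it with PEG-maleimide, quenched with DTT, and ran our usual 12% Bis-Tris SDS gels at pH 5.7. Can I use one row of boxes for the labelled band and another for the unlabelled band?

Yes, go ahead with two straight rows. Band height becomes a concern when a chain is still attached to tRNA, since peptidyl-tRNA can run faster on these gels after incubation at intermediate urea concentrations. Your domain is a purified protein with no tRNA, so that shift is not expected and an RNase A control would add nothing.

Check as usual that the boxes enclose the bands and that the signal is within the linear range. Subtract background, calculate labelled/(labelled + unlabelled) for each lane, and fit this against urea concentration.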